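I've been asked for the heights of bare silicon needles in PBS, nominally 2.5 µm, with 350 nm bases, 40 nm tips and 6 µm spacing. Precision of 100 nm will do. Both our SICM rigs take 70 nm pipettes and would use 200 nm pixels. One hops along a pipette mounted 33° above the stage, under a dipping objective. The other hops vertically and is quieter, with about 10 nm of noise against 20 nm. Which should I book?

Noise is the tempting criterion, but both rigs are well inside the tolerance.

The more important difference is how squarely each probe meets the surface. Where a reading is triggered by a fixed change in signal, a glancing encounter may trigger nothing, however quiet the electronics.

These walls stand about 3.5° from vertical, and the tips are smaller than the aperture and a fifth of a pixel. Coming straight down, the pipette would probably lose too little current to stop until it neared the base. I could spend the session getting a very clean picture of the floor, with the entire height missing.

I'll book the angled rig, since needles that vanish under a vertical approach can register when the pipette points more directly at their sides. Hops must exceed 2.5/sin 33°, or 4.6 µm, so I'll set 6 µm, and I'll rescan the tips with much finer pixels, since 200 nm sampling at this angle is too coarse to give heights to 100 nm. Shadows of about 3.9 µm fit between neighbours. The raw traces should look like steps, which I'll slope-correct and rotate into substrate coordinates. The method rests on few observations, so I'll start with an array of known height and have it checked by electron microscopy for damage afterwards.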